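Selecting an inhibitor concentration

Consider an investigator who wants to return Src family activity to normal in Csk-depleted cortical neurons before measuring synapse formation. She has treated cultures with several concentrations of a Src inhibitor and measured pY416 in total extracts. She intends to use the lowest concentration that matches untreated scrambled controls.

Total extracts may nearly match controls without any drug, because internal kinase can mask activation at the plasma membrane. The titration should instead follow surface-associated kinase. Biotinylate intact neurons with an impermeant reagent, quench, and lyse without SDS, preserving the complexes that carry kinases onto streptavidin beads. At each concentration, compare pull-down pY416 with input pY416. Seek the dose that restores the pull-down signal to control levels, inspecting both signals because cell-wide inhibition can leave their ratio unchanged. This application is unvalidated, so first confirm an increase without drug.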